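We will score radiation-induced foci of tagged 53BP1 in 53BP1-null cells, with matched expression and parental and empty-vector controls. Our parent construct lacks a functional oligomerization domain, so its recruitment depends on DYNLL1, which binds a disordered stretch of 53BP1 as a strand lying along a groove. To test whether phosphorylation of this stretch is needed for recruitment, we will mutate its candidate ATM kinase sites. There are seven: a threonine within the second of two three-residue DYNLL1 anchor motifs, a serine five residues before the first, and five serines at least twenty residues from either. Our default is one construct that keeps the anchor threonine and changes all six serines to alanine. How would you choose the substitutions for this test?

I need any loss of foci to mean loss of phosphorylation. Matched expression and the controls cover abundance and background, but this construct depends on DYNLL1, so a substitution that simply weakens binding would give the same phenotype.

The anchor threonine is the obvious danger, since its side chain sits in the groove. Alanine could impair binding directly, and even valine loses the hydroxyl. A phosphate there should obstruct binding, which makes it a poor candidate for promoting this route of recruitment. I would keep it, accepting that normal foci would clear only the serines.

Next I need the size of the binding site. The anchor is three residues long, but DYNLL1 holds a strand of roughly eight to ten, mostly on the anchor's N-terminal side. The five distant serines are at least twenty residues away in disordered sequence, well beyond that footprint, so alanine suits them.

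The serine five residues before the first anchor is different, because it falls at or just inside the end of the bound strand. Alanine would preserve the backbone hydrogen bonds, but could remove a side-chain contact or favour a competing helical conformation. Would the second motif cover for it? I can't assume so, because the two sites may cooperate, and the oligomerization domain is no longer there to compensate. A modest loss of affinity could therefore reduce foci, and the six-alanine construct alone would make that look like a phosphorylation requirement.

Leaving this serine untouched would miss a plausible regulatory site, and aspartate would add another ambiguous change. It needs its own test, with a way to separate losing the hydroxyl from losing the phosphate.

I would keep the threonine throughout and make the five distant alanine substitutions in two constructs, one retaining the nearby serine and one changing it to alanine. If only the latter loses foci, I would compare DYNLL1 binding to unphosphorylated serine and alanine peptides spanning both motifs, and favour a phosphorylation requirement only if binding is preserved.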